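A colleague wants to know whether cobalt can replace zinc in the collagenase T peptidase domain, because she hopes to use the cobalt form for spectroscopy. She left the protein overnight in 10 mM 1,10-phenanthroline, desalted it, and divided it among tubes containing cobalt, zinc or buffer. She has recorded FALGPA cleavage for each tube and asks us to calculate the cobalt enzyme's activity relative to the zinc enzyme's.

These tubes cannot be assumed to contain a cobalt enzyme and a restored zinc enzyme. Overnight phenanthroline tends to cost this domain about half its activity permanently, even when zinc and calcium are returned. The surviving activity appears in every tube. Similar rates could therefore make cobalt look like a perfect substitute when neither metal had restored anything.

She should start again with a different chelator.

1. Hold fresh protein in 10 mM EDTA overnight at 4 °C, beside a mock sample.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Give portions of each sample nothing, 10 µM ZnCl₂, 10 mM CaCl₂, or both for 30 minutes at 4 °C, and assay in matching buffers.
4. Express rates relative to the mock given both metals.

Only the pair should give a clear rescue, of a few-fold. Labs disagree on this behavior, so she should verify it before continuing. She can then titrate cobalt with calcium present and compare its gain over calcium alone with zinc's. Leftover activity may reflect retained zinc, so she should measure metal content before interpreting spectra.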